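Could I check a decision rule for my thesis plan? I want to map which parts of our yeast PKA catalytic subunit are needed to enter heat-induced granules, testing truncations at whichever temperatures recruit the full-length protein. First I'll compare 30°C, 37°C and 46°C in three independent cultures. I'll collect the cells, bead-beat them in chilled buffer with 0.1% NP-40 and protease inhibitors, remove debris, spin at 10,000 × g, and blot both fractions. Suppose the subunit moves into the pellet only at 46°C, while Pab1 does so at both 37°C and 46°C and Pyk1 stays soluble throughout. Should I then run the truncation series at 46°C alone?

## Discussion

Your rule treats absence from the pellet as absence from granules, so I first want to know what that spin can recover. It works well for assemblies that stay together after the cell is broken. A protein held in a granule by weak, rapidly exchanging contacts faces a large dilution, cooling and detergent, and can be released well before centrifugation ends. Small assemblies may also stay suspended at 10,000 × g.

Do the controls cover that? Soluble Pyk1 argues against wholesale aggregation or carryover of unbroken cells. Three cultures make a chance result unlikely, and the inhibitors reduce the worry about proteolysis. Pab1 shows that the 37°C treatment worked and that some assemblies survived. However, heat-induced Pab1 assemblies are quite stable in lysate, so their survival says little about a kinase that might be loosely attached to them or sit in different foci. You could reproducibly get exactly your pattern with the subunit in granules at both temperatures.

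That matters for the mapping because 46°C also promotes unfolding, and cutting into a kinase domain is likely to destabilise it. Truncations could pellet there because they misfold, while you miss a region needed for reversible recruitment under milder heat.

So I would not drop 37°C on this evidence. I can't say that the subunit is recruited there, but I am fairly confident that this assay cannot exclude it. First image a functional, monomeric fluorescent fusion expressed from the native locus, alongside a granule marker, in live cells held at each temperature. If foci appear at 37°C, run the truncations at both temperatures and score them by imaging. If the subunit stays diffuse at 37°C and joins granules at 46°C, then 46°C alone is justified.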